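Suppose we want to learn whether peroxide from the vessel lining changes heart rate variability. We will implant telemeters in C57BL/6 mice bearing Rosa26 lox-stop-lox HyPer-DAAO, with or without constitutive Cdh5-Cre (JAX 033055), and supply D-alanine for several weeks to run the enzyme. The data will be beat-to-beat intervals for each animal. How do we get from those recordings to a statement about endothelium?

The usual approach subtracts the Cre-negative mean from the Cre-positive mean and calls the remainder endothelial, but that remainder includes effects from every cell type expressing the enzyme. Here those include nearly all lumbar dorsal root ganglion (DRG) neurons and nearly all neurons of the nodose ganglion, which carries sensory signals from the heart.

Start with how the data arise. Cre removes the stop cassette, the cell makes the enzyme, and D-alanine given to the whole mouse drives peroxide production in neurons and vessels alike. Define:

C = mean variability with Cdh5-Cre − mean variability in littermates.

More mice make C more precise without separating its sources. Separation requires keeping vascular expression while removing neuronal expression, which leads to four steps.

First, cross the same allele to Tie2-Cre (JAX 008863). It gives expression in arteries and none that is detectable in DRG neurons.

Second, establish that the enzyme works in vessels of both crosses, since an inactive vascular enzyme could also explain a missing phenotype.

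Third, examine the nodose, where sparing by Tie2-Cre remains an open question. Stain it and the DRG from untreated adults for the transgene, NeuN and an endothelial marker. Vessels should be labeled. Cre-negative, allele-positive littermates should not be, and any leak or background must be resolved first. If Tie2-Cre labels nodose neurons, another validated driver is needed.

Fourth, treat and record both crosses identically, and calculate:

T = mean variability with Tie2-Cre − mean variability in littermates.

An effect in C that is absent from T implicates neurons. However, C − T is not a purely neuronal quantity, because vascular and neuronal effects may interact. Blood cells can also contribute to either term. Take the recordings as support for an endothelial origin only when C and T show the same phenotype and Tie2-Cre spares the relevant neurons.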